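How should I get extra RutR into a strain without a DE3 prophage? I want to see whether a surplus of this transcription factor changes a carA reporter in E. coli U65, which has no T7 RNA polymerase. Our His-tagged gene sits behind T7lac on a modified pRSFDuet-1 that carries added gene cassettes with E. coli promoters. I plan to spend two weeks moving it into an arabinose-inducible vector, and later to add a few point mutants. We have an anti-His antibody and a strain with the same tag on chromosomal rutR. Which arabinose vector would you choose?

Run one immunoblot before you choose any. Although T7lac is designed for T7 polymerase, modified pRSFDuet-1 makes RutR above its native level in U65, and the amount depends on the IPTG dose. You could spend two weeks replacing a plasmid that already does the job. The host's polymerase might be reading through the lac operator from elsewhere on the plasmid, but that is only a possible explanation.

1. Grow U65 with your plasmid at 0, 3, 10, 100 and 1000 µM IPTG. Also grow an empty-vector control and your chromosomally tagged strain.
2. Harvest every culture at the same density, such as OD600 0.6.
3. Blot the samples together with anti-His and normalize each band to total protein. The empty vector shows the background, and the tagged strain shows the native level.
4. If the signal is graded and reaches what you need, keep the plasmid. If it is flat, keep it only if that one level suits you. If it is absent, too weak, or too high even without IPTG, change the promoter or vector.
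5. In the reporter assay, include the empty vector at every dose you use, so that an effect of IPTG itself is visible. Do not treat uninduced cells as free of RutR.

Blot each mutant too, because a scarce protein can look like an inactive one. In this system, substitutions at positions 7 and 11 lower the RutR level, while amber stop codons there or a short N-terminal deletion leave none detectable. Those variants can be made in BL21 (DE3), which supplies T7 polymerase.

To match an unequal pair, hold the weaker construct at 1 mM IPTG, try the stronger at 0, 3, 5, 10 and 15 µM, and take the dose that gives similar bands. Compare activities only at matched abundance.

Start the cultures this week, and order a vector only if the blot calls for one.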